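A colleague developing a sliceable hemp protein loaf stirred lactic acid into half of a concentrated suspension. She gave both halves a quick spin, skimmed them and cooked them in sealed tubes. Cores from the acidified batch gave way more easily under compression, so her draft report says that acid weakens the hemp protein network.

Her conclusion is premature. Acid can gel a suspension just enough to hold air through a quick spin, and cooking merges those bubbles into voids that lower hardness. She should photograph cut faces of both batches and measure their storage modulus, G′, within the linear range, where voids generally matter less. Larger holes with an unchanged G′ point to defects. A lower G′ without holes would support her reading. The evidence for this effect is visual and comes from pulse concentrates, so she needs to check it in hemp.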